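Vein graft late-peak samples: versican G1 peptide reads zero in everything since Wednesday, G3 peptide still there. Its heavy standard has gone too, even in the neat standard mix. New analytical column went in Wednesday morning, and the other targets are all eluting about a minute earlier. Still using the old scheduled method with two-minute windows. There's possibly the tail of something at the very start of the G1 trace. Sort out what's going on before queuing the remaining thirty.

The G1 peptide has almost certainly moved out of its scheduled window. A one-minute shift uses up my whole margin, and losing the heavy in neat mix rules out the grafts or digestion. That early tail is probably it.

I'll hold the thirty and run the standard mix unscheduled, confirming G1 by its fragment ratios. Then I'll recentre every window, widening to four minutes if I keep about ten points per peak.

If it's still missing, I'll try a fresh heavy aliquot. If it's eluting near the void, I'll lengthen equilibration and lower the starting acetonitrile.

Once a previously positive sample shows both light and heavy, I can queue the rest. The G1 zeros since Wednesday are missing data, so those need reinjecting, and I should check the other targets for clipped peaks.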